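Dear student,

Seeing CD14 on a cell from human liver, you might take it for a monocyte and exclude it. Yet some such cells are true CD8 T cells, which probably acquired the protein from their neighbours. They are strong cytokine producers, so your tidy analysis would understate the T cell response.

You could make a related mistake with CC1, an antibody used to recognise the cells that wrap nerve fibres. In freshly injured mouse spinal cord it can stain neurons too, and nobody knows why. A neuronal protein may then seem to have appeared in the wrapping cells. In each case, a trusted badge has more owners than expected. Now consider your project.

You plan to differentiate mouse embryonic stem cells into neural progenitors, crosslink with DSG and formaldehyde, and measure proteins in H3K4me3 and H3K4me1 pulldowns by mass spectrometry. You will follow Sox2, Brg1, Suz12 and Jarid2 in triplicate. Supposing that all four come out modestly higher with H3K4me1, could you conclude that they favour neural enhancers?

Your badge is the H3K4me1 excess, and its other owners may be Suz12 and Jarid2, both subunits of the Polycomb complex PRC2. You might report that differentiation sends them to enhancers when they have never left promoters.

What you recover depends on the marks throughout a protein's domain, whatever its peaks are called. In undifferentiated cells, Polycomb spreads around weak promoters with similarly low amounts of both marks, and PRC2 already tips narrowly toward H3K4me1. I suspect that progenitors behave alike, but that needs checking.

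Record the ratios, and flag every PRC1 and PRC2 subunit even if the triplicates agree. Then use progenitor ChIP-seq as your independent identification, examining both marks over each bound region and several kilobases beyond. Until then, write "possible binding around repressed promoters" for those two, and "ambiguous" for any other near tie.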